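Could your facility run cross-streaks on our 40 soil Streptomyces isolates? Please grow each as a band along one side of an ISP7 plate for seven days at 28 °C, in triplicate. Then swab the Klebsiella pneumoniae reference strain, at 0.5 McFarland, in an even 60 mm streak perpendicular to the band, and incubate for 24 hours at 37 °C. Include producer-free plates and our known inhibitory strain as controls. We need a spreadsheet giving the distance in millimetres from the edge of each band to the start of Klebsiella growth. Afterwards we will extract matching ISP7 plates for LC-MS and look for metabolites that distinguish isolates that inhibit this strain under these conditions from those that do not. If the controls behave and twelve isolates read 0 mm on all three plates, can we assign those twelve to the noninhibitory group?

We can run these, and your controls cover several things I would otherwise worry about. The producer-free plates will show whether Klebsiella grows evenly on ISP7, and your known inhibitor will show that the assay can produce a gap. Some isolates may make antibiotics only on another medium or after longer growth, but you have limited your question to these conditions and will extract matching plates, so that does not undermine the comparison.

What would 0 mm tell you, though? It says that Klebsiella grows at the edge of the band, and leaves the rest of the 60 mm streak undescribed. With one diffusing compound that stops growth completely, that is enough, because inhibition is strongest nearest the source. But a week-old Streptomyces band also changes the pH, consumes and releases nutrients, and secretes enzymes. These effects reach different distances, so Klebsiella could survive beside the band and be inhibited farther out. More simply, a partial inhibitor could leave a thin film of growth right up to the edge. We would enter zero for either pattern, exactly as for a healthy streak.

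Triplicates would not catch this, since a real pattern would repeat, and your control strain need not behave that way. You would then have active isolates in the noninhibitory group. Their metabolites would appear on both sides of the LC-MS comparison, and with only twelve negatives, even two or three mistakes could lead you to discard a good candidate.

I expect most of your zeros to be true negatives, but I would not assign them from that number alone. When we measure the plates, we will photograph each whole streak beside a producer-free control and add a column recording any thinning or clearing and its position. You can assign an isolate to the noninhibitory group when all three streaks match the control along their full length, keeping any others separate.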